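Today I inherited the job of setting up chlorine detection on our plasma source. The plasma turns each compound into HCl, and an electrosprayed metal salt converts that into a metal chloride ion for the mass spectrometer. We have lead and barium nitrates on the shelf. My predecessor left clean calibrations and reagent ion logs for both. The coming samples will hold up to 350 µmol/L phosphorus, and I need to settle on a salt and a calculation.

I can narrow the choice with aqueous formation constants, which are a useful guide to gas-phase selectivity. I want a multiply charged metal whose first chloride log K exceeds both 1 and its nitrate value. I should also check nitrite binding and avoid strong hydrolysis. That points to lead.

It would be convenient to divide every result by f, the fraction of original reagent ions left. With lead, however, phosphorus removes only about a third as much chlorine signal as reagent signal. The missing ions reappear as PbH₂PO₄⁺, which probably goes on ionizing HCl, so that division would make my answers too high. The reaction is inferred, and I need my own measurements.

I will hold chlorine constant, step phosphorus up to 350 µmol/L, and record f alongside S, the response relative to a clean standard. A wide scan will reveal new lead ions. I will divide sample results by the measured S, check spike recoveries, and run blanks for chloride in the lead salt. None of these factors will carry over to barium, which is unselective.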